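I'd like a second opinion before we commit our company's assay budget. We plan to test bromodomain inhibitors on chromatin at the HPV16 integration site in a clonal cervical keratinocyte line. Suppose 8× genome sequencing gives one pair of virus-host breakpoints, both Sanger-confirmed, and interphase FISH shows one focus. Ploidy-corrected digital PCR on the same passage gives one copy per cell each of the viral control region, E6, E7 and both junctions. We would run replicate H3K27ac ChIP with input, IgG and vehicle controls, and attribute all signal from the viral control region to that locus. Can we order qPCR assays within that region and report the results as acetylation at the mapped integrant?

One would ordinarily expect a clonal line with one mapped integrant to give viral ChIP signal from that site alone. For that to be wrong, there would have to be other copies of the control region that your primers couldn't distinguish, so the question is where they could hide.

A tandem array is the strongest candidate, because it can produce just one pair of host junctions and one FISH focus while containing copies in different chromatin states. But it would raise the control region count above that of the junctions, and your digital PCR gives one of each. Amplification of the virus together with flanking host DNA would raise the junction counts too, which you don't see after ploidy correction.

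Sequencing at 8× could miss a second integration, and FISH could miss a small fragment or episomes. Again, any of these that carried the control region would add to its measured copy number. A rare subpopulation could escape detection, but would be unlikely to contribute much to bulk ChIP. Having the counts from the same passage also removes the concern that the measurements describe different stages of the culture.

Could the signal come from neighboring host chromatin? Sheared fragments can include nearby nucleosomes, but that is the normal resolution of ChIP, and they would still belong to this locus.

The single-copy interpretation fits much better than any alternative, and I'm confident in it. Order the assays within the control region, run the replicates and controls as planned, and report the results as H3K27 acetylation at the mapped integrant.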